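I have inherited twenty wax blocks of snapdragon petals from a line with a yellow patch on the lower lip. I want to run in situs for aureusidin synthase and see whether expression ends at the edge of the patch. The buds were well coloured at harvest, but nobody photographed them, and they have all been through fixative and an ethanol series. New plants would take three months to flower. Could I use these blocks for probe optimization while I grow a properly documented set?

Those blocks may answer your main question. Yellow aurone can survive embedding and disappear only during dewaxing and hybridization. Mount and dry a section across the patch, then inspect it unstained in brightfield. If the yellow is distinct, photograph every section with the wax still on, and check the pictures before dewaxing. After hybridization, photograph the same fields and align them by veins to compare colour and expression in the same cells. Retention is known only qualitatively, so confirm fine offsets against fresh tissue, and regrow if colour is missing or smeared.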